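Can a normal signal come from a damaged process? In virus-like particle assays, defective genomes reduce the packaging of a reporter genome. Give the receiving cells extra copying machinery, however, and their signal can look uninhibited, probably because the genomes no longer compete for it.

In worms, the lamin mesh lining the nucleus loosens at meiosis and becomes removable with detergent. Mutants lacking some of its phosphorylation sites pass this test despite failing to redistribute lamin, possibly because partial phosphorylation is sufficient. The mechanisms differ, but both tests ask too little to expose a partial defect.

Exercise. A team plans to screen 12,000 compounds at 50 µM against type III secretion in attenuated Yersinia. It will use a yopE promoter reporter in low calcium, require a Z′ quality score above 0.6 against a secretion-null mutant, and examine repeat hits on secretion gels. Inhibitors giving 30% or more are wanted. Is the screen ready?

Solution. Every compound is first judged by a secondary response, which residual activity may keep normal. Secretion matches packaging or phosphorylation above, while the promoter matches the boosted cells or detergent test. Modest inhibitors will tend to be rejected before reaching a gel, and Z′ shows only that a complete block is visible.

The plan needs changing. Feedback on yop expression appears to require roughly 70% inhibition, although the evidence is sparse. Compounds giving 30–50% can leave it unchanged, so easing the cutoff is unlikely to retrieve them. As with lamin, a different measurement is needed.

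Test all 12,000 for YopM–β-lactamase secretion. After two hours at 37 °C, centrifuge, combine 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin, and read at 490 nm after 30 minutes. Advance reproducible hits whatever the promoter shows.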